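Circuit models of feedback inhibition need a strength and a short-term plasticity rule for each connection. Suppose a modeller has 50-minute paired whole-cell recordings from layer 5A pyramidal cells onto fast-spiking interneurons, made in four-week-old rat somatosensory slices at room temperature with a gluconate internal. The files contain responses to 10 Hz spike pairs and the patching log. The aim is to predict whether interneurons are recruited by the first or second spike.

The usual approach is to fit the steadiest stretch of each recording, but here that stretch describes an altered synapse. Dialysis of the pyramidal cell appears to raise release probability even without added chelator. Over 20–30 minutes, the first EPSP nearly doubles, failures become rarer, and mild facilitation can disappear. A model fitted to the plateau will therefore favour recruitment by the first spike.

Align sweeps to the pyramidal cell's break-in. Calculate mean EPSP1, failure fraction and paired-pulse ratio (mean EPSP2 / mean EPSP1) separately for the first and final ten minutes. Cells held through a long partner search supply no early values. Run the model with both parameter sets, treating the early set as probably closer to the intact synapse, and report whether the prediction changes.

The evidence for a presynaptic origin is limited. To check it, hold one partner for at least 45 minutes and replace the other, testing both directions. Only a fresh pyramidal cell should restart the growth. Do not apply a common correction across the model, because the corresponding layer 2/3 connection stays stable.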